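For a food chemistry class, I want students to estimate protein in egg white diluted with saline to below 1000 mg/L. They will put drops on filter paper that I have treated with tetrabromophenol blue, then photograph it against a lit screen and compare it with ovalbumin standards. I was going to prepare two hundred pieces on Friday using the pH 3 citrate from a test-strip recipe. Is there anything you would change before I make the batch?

Try pH 4 first, drying 100–250 mM citrate and 5–10 mM dye separately. Strip recipes favour a yellow blank, but on filter paper one unit higher can double or triple the calibration slope. That expectation comes from bovine albumin, so check it with ovalbumin before Friday. Run triplicate standards at pH 3, 4 and 5 together, read the red channel after 15 minutes, and keep the steepest response that is linear over your range, even with a greener blank. Then vary the citrate, since excess dulls the response, and use only enough for spiked egg samples to read correctly.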